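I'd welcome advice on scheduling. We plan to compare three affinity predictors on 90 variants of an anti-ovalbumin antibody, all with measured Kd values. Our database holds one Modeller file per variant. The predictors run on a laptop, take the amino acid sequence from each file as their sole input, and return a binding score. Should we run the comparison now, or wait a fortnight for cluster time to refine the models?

A contest run on inputs from one program does make me pause, because a verdict can hinge on a way of describing things that nobody varied. The same molar can look too big for a growth rule by length and too small by area. In antibody work, a builder's structural errors can similarly drag down a good score such as FoldX.

For that to happen, though, the coordinates have to enter the calculation. Your predictors read only sequence, which will be identical whoever builds or refines the models. Waiting would give you exactly the same inputs.

Run it now. Correlate each predictor with ΔG = RT ln Kd, bootstrap over variants to compare them, and test your favourite on a subset kept out of the selection.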